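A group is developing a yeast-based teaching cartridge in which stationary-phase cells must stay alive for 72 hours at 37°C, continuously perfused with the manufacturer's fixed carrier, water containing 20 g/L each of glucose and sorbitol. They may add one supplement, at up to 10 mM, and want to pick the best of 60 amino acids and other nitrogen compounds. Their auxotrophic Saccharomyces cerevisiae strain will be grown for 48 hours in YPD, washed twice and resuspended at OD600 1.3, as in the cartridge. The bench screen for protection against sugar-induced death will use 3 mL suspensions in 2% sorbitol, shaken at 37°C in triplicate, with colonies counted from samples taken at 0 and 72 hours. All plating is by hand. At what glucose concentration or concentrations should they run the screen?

The cartridge fixes glucose at 20 g/L, so 2% is our natural choice. Could we learn more from a series? A lower concentration might reveal weak protectors, but a compound that works only there is useless in this carrier. Sixty compounds in triplicate already mean 180 tubes and 360 samples to dilute and plate by hand, before controls, so each extra concentration is expensive. The sorbitol, temperature and starting density already match the device.

Now let's consider how a tube could give us many colonies at 72 hours. The cells might have been protected, or survivors might have multiplied on the added nitrogen. Sustained growth is unlikely for a washed auxotroph without phosphate, vitamins or minerals, so we can let that go. Clumping could lower counts, but changing the glucose would not be the remedy.

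The cells might also have survived because they used up the sugar. Perfusion keeps replacing it, whereas our tube holds only 60 mg. If we assume a typical 0.5 g/L of dry cells at this density, we have 1.5 mg of yeast, and an average uptake of about 0.55 g per gram per hour would empty the tube in 72 hours. Fermenting yeast can exceed that. Starved or dying cells may fall well short, but a usable nitrogen source can help sustain fermentation. There is therefore a risk that some supplements shorten the glucose exposure and look protective for a reason that would vanish in the cartridge.

Would starting at 4% or 10% solve that? It would delay exhaustion, but it would also raise the osmotic stress and the potential ethanol load, so we would be ranking compounds under conditions the device never sees. Replacing the liquid addresses the problem directly and adds no plating.

We can be confident about the concentration, although we don't know how much depletion will occur. We will run the screen at 2% glucose only, in the 2% sorbitol. To keep it near that level, we will pellet the cells daily, unsupplemented controls included, and resuspend them in fresh carrier with the appropriate supplement. We will then confirm the best few under real perfusion before picking the winner.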